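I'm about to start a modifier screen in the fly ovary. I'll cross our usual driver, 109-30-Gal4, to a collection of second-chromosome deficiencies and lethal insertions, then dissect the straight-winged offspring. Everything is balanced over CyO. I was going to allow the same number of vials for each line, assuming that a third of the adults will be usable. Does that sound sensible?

It works for lines that fully complement your driver, so begin by searching the collection for anything that disrupts or deletes *sickie* (*sick*). That is where 109-30-Gal4 is inserted, which means you are bringing a *sick* mutant chromosome into every cross. It fails to complement the lethal insertion sick^NP0608. With that partner, your usable third drops to roughly nothing, regardless of vial number.

Give other *sick* alleles and overlapping deficiencies their own small crosses. The evidence extends to just one allele and lacks counts, so neither their behavior nor complete lethality is assured. If you score n adults without a straight wing, the 95% upper limit for that class is about 3/n.

Where the class survives, use its observed fraction f to allow 2N/(Af) vials for N females at A adults per vial. Where it dies, investigate the candidate with RNAi under temperature-sensitive Gal80 control.

Finally, use driver-carrying flies as your baseline throughout. Because *sick* functions in follicle stem cells, the insertion could itself influence what you score.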